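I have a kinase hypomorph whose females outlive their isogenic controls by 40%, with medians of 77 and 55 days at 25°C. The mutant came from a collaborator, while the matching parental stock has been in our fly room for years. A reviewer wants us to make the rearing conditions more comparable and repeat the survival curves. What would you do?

Most people would match larval density and seed all bottles with control feces to equalize gut bacteria. That seeding could give every line Nora virus, a common, usually unnoticed infection that may already be shortening your controls' lives. It could account for an apparent 30–60% benefit, and 55 days is no comfort when healthy flies can reach 70–90. Sharing the virus may not cancel its cost, which seems to vary with genotype.

I would first assay both stocks by RT-qPCR, using flies aged three weeks or more, a positive control, and a host reference gene. On any positive result, put embryos of both genotypes through 3% bleach for three minutes, followed by two one-minute washes in distilled water. Supply cultured commensals or just fresh food.

Wait at least two generations and confirm that the descendants are negative. Handle them apart from other flies, and check old survivors from each cohort for reinfection. Then compare medians from three independent cohorts by ANOVA, correcting for multiple comparisons. Nora's true cost remains uncertain, but if your advantage disappears, you cannot credit the kinase.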